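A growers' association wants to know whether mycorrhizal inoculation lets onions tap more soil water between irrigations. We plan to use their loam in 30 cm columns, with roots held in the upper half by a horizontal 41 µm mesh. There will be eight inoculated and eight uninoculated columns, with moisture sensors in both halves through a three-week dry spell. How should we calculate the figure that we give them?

The growers need a figure for an unbroken profile, and you will be measuring across a seam. Any seam that conducts poorly leaves a reserve behind it. A treatment that unlocks the reserve looks impressive, although without the seam it might never have accumulated.

In your columns, upward flow could stall at the mesh under uninoculated onions, while hyphae apparently keep a path open. Reporting the raw difference could persuade growers to buy inoculum for water that capillary flow already delivers.

Mesh can work as a partial air gap in drying loam even when soil is packed against both sides, probably because of shrinkage. How much it does so in their soil has to be measured.

Alongside the columns, run replicate fungus-free cores 5 cm tall at matching density, half split by your mesh. Dry them from saturation by surface evaporation, with twice-daily weighings and tensiometers 1.25 cm above and below the centre. Combine these readings with a retention curve to predict lower-half moisture from upper-half moisture, for split and unsplit soil, allowing for your columns' longer distances and different drying rate. Verify that uninoculated columns follow the split prediction. Then give the growers the depletion by inoculated columns beyond the unsplit prediction, with its uncertainty. If there is none, tell them that this test detected no uptake beyond what undivided loam would allow.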